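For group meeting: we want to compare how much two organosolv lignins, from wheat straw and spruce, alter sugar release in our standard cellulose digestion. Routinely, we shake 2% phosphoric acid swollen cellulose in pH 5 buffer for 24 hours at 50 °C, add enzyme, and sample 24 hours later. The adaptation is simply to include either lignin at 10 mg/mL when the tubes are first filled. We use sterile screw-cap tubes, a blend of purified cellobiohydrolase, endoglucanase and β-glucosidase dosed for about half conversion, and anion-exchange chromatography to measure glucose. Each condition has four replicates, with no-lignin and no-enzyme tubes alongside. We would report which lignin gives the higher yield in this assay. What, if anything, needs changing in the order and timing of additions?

Adding lignin when the tubes are filled gives it 24 hours in warm buffer before the enzyme arrives, so the issue is whether anything during or after that interval invalidates the comparison.

The cellulose is present at 20 mg/mL, and half conversion gives about 11 mg/mL glucose. Even if a lignin contained 3% digestible glucan, it would contribute only about 0.3 mg/mL, which could matter only in a near tie. The no-enzyme tubes reveal glucose released without digestion, and chromatography separates glucose from hemicellulose sugars. Sterile, capped tubes at 50 °C limit microbial consumption and evaporation.

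Lignin also brings acidic groups. At an assumed 0.5 mmol of carboxyl groups per gram, the total is 5 mM, only partly ionised at pH 5. This is modest against a working buffer of tens of millimolar, and later addition would deliver the same load.

Enzyme is the component most likely to run short. Lignin binding a few milligrams of protein per gram could capture an appreciable share of a limited dose. However, the enzyme is added last, so it meets lignin and twice that mass of highly accessible cellulose simultaneously, and lignin gets no head start. Any subsequent loss, including loss of β-glucosidase, is part of the effect on sugar release being measured. Dosing for half conversion keeps such losses from being hidden by substrate exhaustion and leaves room to see stimulation.

Finally, a day is long enough for phenolics to leach and for some lignin to associate with cellulose, possibly to different extents for straw and spruce. The temperature is well below that needed to melt and redistribute lignin, but the ranking could still differ from one obtained with freshly added powder. That would matter for a claim about adsorption alone or about all digestion conditions. The proposed claim concerns yield in this assay, where both lignins receive the same exposure and these processes legitimately contribute.

The order and timing therefore need no change, and the comparison should proceed as planned.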